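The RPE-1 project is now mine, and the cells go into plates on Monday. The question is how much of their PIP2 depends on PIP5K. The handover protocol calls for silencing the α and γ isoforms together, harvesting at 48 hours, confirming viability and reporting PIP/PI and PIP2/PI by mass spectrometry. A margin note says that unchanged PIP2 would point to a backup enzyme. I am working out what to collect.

Above all, I need evidence that PI per cell holds still. Silencing both isoforms can reduce it even when viability is normal. Nobody knows how general that is. Since the ratio's fold change is PIP2's fold change divided by PI's, losing a quarter of each would read as no effect. Unchanged PIP would meanwhile seem to rise by a third, and I would go hunting for a backup enzyme without cause.

1. I will seed all wells identically, include extra wells for counting, and spike in internal standards. Before viewing any ratios, I will compare PI divided only by its standard within each experiment. Counts will help distinguish sparse cultures from cells containing less PI. PI stays as my denominator only if its confidence interval rules out a shift that would alter the verdict.

2. If it fails, I will report each lipid relative to its standard and cell count.

3. I must find out whether that fallback can answer anything, since counts, protein and other phospholipids may all be too imprecise. From the controls' coefficient of variation, CV, I can estimate 16 × (CV/d)² replicates per group for 80% power at fractional change d. A CV of 30% would mean 36 replicates to see a 20% loss. An unresolved change goes down as undetermined.

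4. I will order two pan-PIP5K inhibitors now, so I can switch to roughly 30-minute treatments. The dose series should reach micromolar levels while staying soluble, and PI needs checking at each dose. Lower PIP2 and higher PIP with steady PI would support PIP5K dependence, though related compounds might agree through a shared off-target effect.

5. I will freeze lysate for blotting the remaining isoforms. It becomes useful for explaining compensation once I have shown that PIP2 abundance really is maintained.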